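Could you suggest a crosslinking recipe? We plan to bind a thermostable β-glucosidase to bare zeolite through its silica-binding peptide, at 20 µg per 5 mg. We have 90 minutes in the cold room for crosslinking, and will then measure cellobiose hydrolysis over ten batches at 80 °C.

Your enzyme goes on reversibly and then meets ten changes of liquid. A hold that suffices during preparation can fail in a new solution, and whatever leaves looks as though it died. Cultured intestinal glands, for instance, can detach in magnesium-free buffer, probably because their adhesion proteins need magnesium, and the hormone signal falls with them.

Bare zeolite has no amines, so your enzyme molecules must be linked to each other. With the customary 0.5% glutaraldehyde, about half remain removable, and you could mistake leaching for heat damage.

A short, cold treatment can need about 10%. Resuspend each pellet in 40 µL of 25% stock plus 60 µL of 50 mM phosphate, pH 6, rotate for 90 minutes at 4 °C, and wash three times. Challenge an aliquot with 1 M betaine, pH 6, alongside uncrosslinked particles. Only the control should release activity.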